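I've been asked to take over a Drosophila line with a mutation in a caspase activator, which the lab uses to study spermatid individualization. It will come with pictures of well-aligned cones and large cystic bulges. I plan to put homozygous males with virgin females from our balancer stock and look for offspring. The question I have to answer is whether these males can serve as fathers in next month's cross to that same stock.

Do I need anything beyond the mating test? I would if I were going to describe individualization as normal. Fertile males with convincing cones and bulges can still have many failed cysts, and I'd need electron microscopy beside a matched control to find out.

But what I owe the lab is an answer about fathers for a cross. The test measures that directly, with the very females we'll be using. If these males give us the flies we need, they'll do, however many of their cysts fail along the way. Sections wouldn't alter that choice.

I'll set up several vials with the food, temperature and male age intended for the real cross. Alongside them I'll put wild-type males with the same females, so that I can interpret any empty vials. Then I'll check the adult offspring for the expected markers.

If there are enough, I'll write "homozygous males fertile" on the stock card and use them. If there aren't, I'll plan the cross with heterozygous males.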